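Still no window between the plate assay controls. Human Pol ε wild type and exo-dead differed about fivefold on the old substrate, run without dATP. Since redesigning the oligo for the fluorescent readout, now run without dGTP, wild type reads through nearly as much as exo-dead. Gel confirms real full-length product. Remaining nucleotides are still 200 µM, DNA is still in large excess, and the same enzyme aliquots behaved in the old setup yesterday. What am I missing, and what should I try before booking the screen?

My best bet is the switch to omitting dGTP, which makes the stop a template C. At 200 µM dNTPs, wild-type human Pol ε can read through C about as readily as exo-dead, mainly by inserting A, which seems to escape proofreading. Template A, G or T should separate them better. This may not hold in every setup, so check it with the comparison below.

The next candidate is something in the new mix that pairs properly at the stop. That could be trace dGTP, or dITP from deamination of the dATP you've now added. At 200 µM, just 0.01% contamination gives 20 nM. Having DNA in excess over enzyme doesn't protect you if that matches the amount of product you detect, and yesterday's control never tested the dATP.

You've also changed the neighbouring sequence, and a repeat or slippage-prone context can let errors escape, especially with 200 µM of the next nucleotide driving extension. Less likely, a dye near the primer terminus or a protective phosphorothioate is hindering the exonuclease, so check the oligo order and move or remove any such modification.

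To separate these, run both substrates without dATP and, separately, without dGTP, using both enzymes and a short gel time course. Check where each should stall first. If the window disappears whenever dGTP is omitted, suspect easy bypass at template C or the mix. If it disappears only on the new oligo, suspect the design. Include a minus-dGTP mix made from fresh, high-purity stocks, particularly a different dATP lot, since rescue would point squarely to contamination.

Unless fresh stocks fix it, go back to omitting dATP and transplant the old stall site, with about five bases on either side, into the fluorescent substrate. Two consecutive stop positions can tighten it further, at some cost in exo-dead signal.

Keep the DNA excess and 200 µM nucleotides. Lowering the nucleotides reduces bypass by both enzymes, so it's unlikely to open a window at C and can close it at other bases. Read before exo-dead plateaus, or wild type will catch up.

Book the screen once control plates give a Z′ above about 0.5 on two separate days at your screening DMSO concentration, and reserve enough of those nucleotide and oligo lots for the whole run.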